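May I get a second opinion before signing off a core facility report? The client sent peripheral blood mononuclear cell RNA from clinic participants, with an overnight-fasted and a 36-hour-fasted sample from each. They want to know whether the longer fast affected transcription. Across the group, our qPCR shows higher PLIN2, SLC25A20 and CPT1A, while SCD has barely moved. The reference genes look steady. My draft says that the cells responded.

Your reading is right. A different panel is needed for mouse PBMCs after a 24-hour fast, where these PPARα targets fail to rise clearly and decreases in Srebf1, Insig1 and Scd1 provide the confirmation. Your client sampled people, in whom the three increases and an unchanged SCD are expected.

Report the paired fold changes as 2^(−ΔΔCt), using each participant's overnight sample as the baseline. Because these markers have not performed uniformly across labs, check them against the client's insulin or ketone readings, then send the report.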